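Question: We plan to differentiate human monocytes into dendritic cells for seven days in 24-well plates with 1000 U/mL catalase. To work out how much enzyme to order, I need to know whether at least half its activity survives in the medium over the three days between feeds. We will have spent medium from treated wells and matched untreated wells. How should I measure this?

Best answer: Background catalase from serum is the obvious objection, but your untreated wells let you subtract it. The design also involves stripping a cell product from the medium for days, which gives cells time to change how much they make. In such cultures the intracellular oxidant signal can actually rise, probably through greater production, and that matters to anyone attributing a phenotype to oxidant loss.

It may well happen in your wells too. But you are asking how much working enzyme remains, which is measured away from the cells with substrate that you supply. Their internal state cannot falsify that measurement.

Use the standard assay. Spin out the cells, dilute the medium into phosphate buffer at pH 7 containing about 10 mM H₂O₂, and follow the initial decline in absorbance at 240 nm. Subtract the background rate and compare with freshly supplemented medium.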